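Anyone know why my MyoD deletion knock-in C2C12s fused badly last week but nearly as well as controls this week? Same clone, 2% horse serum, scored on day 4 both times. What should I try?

My best bet is a difference in density when you switched to horse serum. C2C12 fusion depends strongly on confluence, and a clone that grows slightly differently from controls can start behind one week and level the next. A partial MyoD defect could exaggerate that.

Next I would suspect culture history, since overgrown or high-passage stocks lose fusion capacity, followed by a change in serum lot or feeding. Check your notes and any day 0 photographs. If the controls also shifted, suspect the shared conditions.

To sort it out, thaw matched early-passage mutant and control cells and keep the stocks below about 60 to 70% confluence. Seed both at 10,000, 20,000 and 40,000 cells per square centimetre, switch them all the next day, and feed daily using one serum lot. Fix a spare set at the switch to count starting nuclei, then stain for myosin heavy chain on days 3, 4 and 6, because day 4 alone can confuse a delay with a block. Score fusion index blind, and add myogenin on day 2 to separate poor differentiation from poor fusion.

If the gap tracks density, standardise that and repeat three times. If it still wanders, test for mycoplasma and recheck the genotype for contaminating wild-type cells. Either way, confirm with two more independent clones or a rescue before attributing it to the deletion.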